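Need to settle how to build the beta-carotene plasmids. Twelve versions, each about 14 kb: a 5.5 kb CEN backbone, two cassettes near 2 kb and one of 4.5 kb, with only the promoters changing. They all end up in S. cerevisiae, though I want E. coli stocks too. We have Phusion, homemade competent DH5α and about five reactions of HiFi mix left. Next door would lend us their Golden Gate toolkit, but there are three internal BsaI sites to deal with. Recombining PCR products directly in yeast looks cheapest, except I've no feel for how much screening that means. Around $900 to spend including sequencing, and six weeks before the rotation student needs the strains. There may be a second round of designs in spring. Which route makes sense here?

I'd assemble directly in yeast. It handles 14 kb well, avoids the BsaI sites and doesn't depend on homemade DH5α taking up a large assembly reaction. Plan on screening 8 to 12 colonies per version. If these cassettes complete the pathway, yellow or orange colour will do much of that for you.

1. In week one, design 40 to 60 bp overlaps unique to each junction, sharing primers where possible. Avoid repeating promoters or terminators within a plasmid, because yeast can delete what lies between them.
2. Amplify with Phusion for about 25 cycles, treat with DpnI and gel-purify. Split the 4.5 kb cassette into two overlapping halves if it amplifies poorly.
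3. In week two, pilot two versions by lithium acetate/PEG, using about 100 ng of linear backbone and a two- to threefold molar excess of each insert. Include a backbone-only control.
4. Build the rest in week three and check junctions by colony PCR. Include paler colonies, since colour varies with the promoters.
5. In week four, rescue two positives per version into E. coli and get whole-plasmid sequences. Yeast preps yield little plasmid, so electroporate or buy high-efficiency cells.
6. Retransform verified plasmids into fresh yeast and freeze stocks in week five, leaving a week spare.

The 4.5 kb cassette is the likeliest insert to drop out. If most pilot colonies lack it, its ends may be incomplete despite a clean band. Reamplify the diluted fragment with 20-base primers matching the outermost bases of its overlaps. If it fails while a correct clone amplifies, remake it with another polymerase, such as PrimeSTAR GXL, and retest, since splitting may not fix this.

Allow roughly $300 for primers, $360 for 24 sequences at about $15 each and $150 for cells and preps. Sequencing second clones only when the first fails will stretch that. Save the HiFi for stubborn versions.

Golden Gate becomes the better choice if spring means dozens of combinations, especially if the toolkit already has your promoters. Removing three sites and verifying parts would take about two weeks, after which builds are quick and need little screening. I'd make that investment once round two is definite. For just a few more designs, swap promoters in one of your verified plasmids.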